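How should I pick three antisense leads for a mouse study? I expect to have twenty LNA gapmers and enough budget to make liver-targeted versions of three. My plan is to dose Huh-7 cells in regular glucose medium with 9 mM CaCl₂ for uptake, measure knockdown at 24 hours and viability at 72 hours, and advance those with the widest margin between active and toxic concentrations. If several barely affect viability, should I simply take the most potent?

Your margins depend on whether the medium lets toxicity show. With calcium-enhanced delivery to Huh-7 cells, one LNA gapmer whose liver-targeted version is toxic to mouse liver produces markedly less cell death in glucose than in galactose. It also activates the apoptosis enzymes caspase 3/7 less strongly. If some of your twenty act this way, their margins will be inflated and you could advance a harmful lead. One sequence cannot speak for a whole panel, so let controls choose the medium.

1. Keep the 24-hour knockdown assay in calcium-enriched glucose medium, which is suitable for ranking activity in Huh-7 cells.
2. For toxicity, prepare glucose-free medium with 10 mM galactose, 10% fetal bovine serum and 9 mM CaCl₂. Prepare an otherwise identical glucose medium.
3. On one plate, test no oligo, a known hepatotoxic gapmer and a single-stranded gapmer tolerated in animals in both media. Dose at 2 µM and include cell-free blanks.
4. Read viability at 72 hours or caspase 3/7 at 48 hours. Do not accept an earlier negative. Within each medium, calculate (treated − blank)/(untreated − blank).
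5. If untreated or tolerated cells fare badly, adjust the medium, calcium or dose. If the toxic control does nothing in either medium, verify uptake and lengthen exposure.
6. Choose galactose if it separates the toxic and tolerated controls better. Choose glucose if its separation is as good or better.
7. Run all twenty candidates from 0.125 to 2 µM in that medium, with the controls, and read viability at 72 hours. Any candidate already clearly toxic in glucose can be flagged without repeating it in galactose.

Where viability never falls, record that no toxicity was detected up to 2 µM. Liver safety is what the mouse study will test. Spend your three places on the candidates that combine strong knockdown with the least toxicity in the medium your controls selected.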